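A few vigorous strokes of a pipette can cover BeHAPe cells in membrane blisters, I read today. Fresh medium does it too, and then a recording electrode struggles to seal. This engineered human line probably owes its delicacy to an unintended mutation. What strikes me is that steps meant to ready a living cell can provoke it into being something different.

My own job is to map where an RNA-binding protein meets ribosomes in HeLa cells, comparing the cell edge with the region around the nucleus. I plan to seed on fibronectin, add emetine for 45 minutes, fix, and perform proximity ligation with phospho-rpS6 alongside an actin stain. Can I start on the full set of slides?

I also have a preparatory step that cells are alive to experience, and I have been assuming that they will sit passively through it. Emetine is my pipetting, and the association is my smooth membrane. The difference is that blisters are visible, whereas missing dots would look like a finding. I could declare the edge empty when my treatment had emptied it.

Locking a ribosome onto mRNA doesn't necessarily lock its regulators there. Emetine can reduce this signal, as can cycloheximide at 200 µg/ml for an hour. Both raise phosphorylated eIF2α, so the protein probably departs when initiation shuts down. That is known for only one protein, which means I need a pilot. I'll try 100 µg/ml cycloheximide for 15 minutes at 37 °C against vehicle, fix promptly, and blot spare wells for phosphorylated and total eIF2α. If dots match in both regions and the marker hasn't risen, I'll start. If not, I'll map cells fixed without drug.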